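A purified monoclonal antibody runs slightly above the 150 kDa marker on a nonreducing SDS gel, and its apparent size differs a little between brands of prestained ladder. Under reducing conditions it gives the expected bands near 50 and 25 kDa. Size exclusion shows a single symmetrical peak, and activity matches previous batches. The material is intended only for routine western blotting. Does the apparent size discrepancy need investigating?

No, this is normal for IgG, and you can go ahead and use it. Without reduction, the disulfide bonds keep the molecule from unfolding fully, so it doesn't migrate like a linear marker protein of the same mass. Glycosylation adds to the shift. Prestained ladders are also only approximate, because the attached dyes alter mobility by amounts that vary with the brand and buffer system.

Your other results are better evidence of quality. The 50 and 25 kDa bands show the expected chains, the single symmetrical size exclusion peak argues against appreciable aggregation or fragmentation, and the activity matches previous batches. That is ample for a western blotting reagent.

Use it at your usual dilution, and keep the gel image with a note of the ladder and buffer. For future batches, running 1 to 2 µg beside a retained aliquot of this one will give you a more useful comparison than any marker.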